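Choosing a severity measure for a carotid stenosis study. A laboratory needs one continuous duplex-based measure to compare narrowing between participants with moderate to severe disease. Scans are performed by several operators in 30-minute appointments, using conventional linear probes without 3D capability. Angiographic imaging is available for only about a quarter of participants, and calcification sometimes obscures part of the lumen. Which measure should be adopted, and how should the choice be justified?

I would adopt the highest peak systolic velocity (PSV) in the stenotic internal carotid artery. It is the best validated single duplex measure, rises with narrowing across most of the moderate to severe range, and is quick for several operators to obtain. It also doesn't require a complete view of the lumen, whereas direct diameter and area measurements become unreliable with calcification and small residual channels. Analyse it in cm/s, log transformed if skewed, and describe it as a haemodynamic index, because conversion to percentage stenosis is imprecise.

Standardise acquisition with one preset, an angle of 60 degrees or less, a single convention for cursor alignment, and a sample volume of about 1.5 to 2 mm swept through the lesion. Average three beats at the fastest site, or at least five in atrial fibrillation, and store the waveforms. Where there is shadowing, try a posterolateral window and sample immediately beyond it. Flag shadows longer than about 1 cm, since the peak may be hidden.

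Record total lesion length too, in diastole in the view where it looks longest. From about 7 mm, longer lesions tend to give higher velocities for the same lumen area, so PSV can rank them as tighter than they are. This may not hold everywhere, and duplex length is unvalidated, so check both locally.

Decide in advance to analyse near-occlusions and occlusions separately, because velocity can fall in the tightest lesions. Record end diastolic velocity, contralateral disease and common carotid PSV about 2 cm below the bifurcation as well. The ICA/CCA ratio is the best alternative, and I would prefer it if many participants have contralateral occlusion or abnormal cardiac output, although its denominator adds measurement error. Otherwise, keep it for a sensitivity analysis. Direct lumen measurement suits milder, clearly visible plaque better.

Justify the choice by feasibility, its central place in the 2003 Society of Radiologists in Ultrasound consensus criteria, and two local checks. Have two operators independently scan about 30 participants, and report limits of agreement and the intraclass correlation for PSV and length. Then plot PSV against blinded NASCET measurements in the angiography subset, noting how those participants were selected, since they may have more severe disease. There, also fit PSV against length divided by minimum lumen area, excluding heavy calcification and contralateral stenosis of 50% or more. If the resulting area estimates beat PSV alone in held-out participants, add them as a sensitivity analysis. If reproducibility is poor, retrain and read the waveforms centrally before changing the measure.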